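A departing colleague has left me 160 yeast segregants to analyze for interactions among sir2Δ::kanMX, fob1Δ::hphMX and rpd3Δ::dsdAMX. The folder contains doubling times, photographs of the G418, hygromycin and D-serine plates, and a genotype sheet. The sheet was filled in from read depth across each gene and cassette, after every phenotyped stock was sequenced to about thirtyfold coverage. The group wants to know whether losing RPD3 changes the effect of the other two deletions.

Seeing dsdAMX makes me stop and ask where the genotypes came from. Trouble arises when growth on D-serine stands in for the allele. Those calls can be wrong much more often than antibiotic calls, without disturbing the controls or the segregation ratio, and the mixed-up classes then distort every interaction involving that locus. If the photographs were my source, I would be ordering primers for RPD3.

But this sheet comes from sequence reads, for every strain, from the stocks whose doubling times I have. At this depth, a missing coding region and a present cassette are direct evidence of the deletion. How a strain happened to grow on D-serine never entered its assignment. Colony PCR would only answer a question that the reads have already answered.

I'll take the sheet as it stands and join it to the growth data by strain identifier. Then I'll convert doubling times to log growth rates, fit the three deletions and their interactions, and report the RPD3 terms with confidence intervals.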